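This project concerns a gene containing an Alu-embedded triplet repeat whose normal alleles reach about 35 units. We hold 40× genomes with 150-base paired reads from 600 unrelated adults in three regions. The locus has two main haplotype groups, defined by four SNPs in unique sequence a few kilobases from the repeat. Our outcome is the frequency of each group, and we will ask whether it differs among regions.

We will use the existing genomes and a standard SNP pipeline. Additional sequencing would be needed if the outcome depended on exact repeat counts. Few short reads span longer alleles inside an Alu, so callers can missize or miss them, and we would then need deep long-read amplicons from every participant. Our groups are defined entirely by SNPs in unique sequence, which can be called without any read crossing the repeat.

1. We will jointly call SNPs across the region and apply routine filters for depth, mapping quality, genotype quality and missingness.
2. We will check the four defining SNPs for Hardy-Weinberg departures within each region.
3. We will phase them with surrounding variants and assign each chromosome to a group, listing uncommon combinations separately.
4. We will estimate frequencies with 95% confidence intervals and compare regions by a chi-squared test, or an exact test if counts are sparse.

The results will be reported as SNP haplotype frequencies. No new DNA or repeat sizing is required.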